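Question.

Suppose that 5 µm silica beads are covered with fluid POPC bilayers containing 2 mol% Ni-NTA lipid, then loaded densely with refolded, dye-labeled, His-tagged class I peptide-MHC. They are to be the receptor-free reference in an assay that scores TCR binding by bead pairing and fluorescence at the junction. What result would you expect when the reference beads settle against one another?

Model answer. The reference presumes that removing the known partner removes all binding, while identical mobile proteins still face each other. In that arrangement some proteins become trapped at the junction. The likely reason is that confinement to a surface lets weak self-interactions reinforce one another.

The bead bilayers supply the mobility, and the peptide-MHC supplies the possible self-attraction. Any resulting pairs would inflate the apparent TCR binding in mixed samples if the background were assumed to be zero.

On Ni-NTA giant vesicles, class I complexes made this way can cause adhesion and enrichment by themselves, whereas CD80 or CD2 does not. For beads this is only a suspicion, since rigid spheres cannot flatten into a broad contact and the vesicle evidence comes from one laboratory. To settle it, compare peptide-MHC beads with CD2 beads at matched loading and bead density, in three or more preparations. Count pairs, and divide junction intensity by the sum of the two free surfaces, using a lipid dye to reveal optical distortion. Self-binding should show as an excess over the CD2 beads. Measure that baseline before assigning anything to TCR.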